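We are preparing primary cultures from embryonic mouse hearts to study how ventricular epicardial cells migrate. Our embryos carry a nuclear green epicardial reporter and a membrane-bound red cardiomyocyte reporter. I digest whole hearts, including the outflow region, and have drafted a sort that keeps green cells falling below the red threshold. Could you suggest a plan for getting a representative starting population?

True epicardial cells can show weak myocardial reporter fluorescence. In larval zebrafish, such cells lie on the ventricle, so rejecting them probably enriches for outflow tract epicardium. That evidence is narrow and may not extend to mice, so check your embryos first. Examine thin confocal sections of stage-matched hearts against green-only controls, counting faintly red epicardial cells in each region. If they occur on the ventricle, sort and plate the live, dim double-positive singlets too, or your cultures will omit part of your target. If the epicardium lacks red signal, keep your drafted gate.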